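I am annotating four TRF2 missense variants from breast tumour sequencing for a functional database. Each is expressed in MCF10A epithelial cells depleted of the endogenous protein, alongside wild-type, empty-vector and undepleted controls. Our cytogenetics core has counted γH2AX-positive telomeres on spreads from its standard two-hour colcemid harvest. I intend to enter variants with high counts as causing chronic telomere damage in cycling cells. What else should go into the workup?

Your annotation needs evidence from the cycling cells themselves. A short harvest reflects their damage only if arrested telomeres hold out for the usual four hours or thereabouts. TRF2 helps set that interval, and one missense change can apparently reduce it.

First, ask the core to score untreated interphase nuclei for all four variants and every control, aiming for 45 per line in three biological replicates. Proceed only if empty-vector cells show increased foci that wild type suppresses.

Next, collect matched spreads using 100 ng/mL colcemid, scoring 15 at 2 h and 30 at 24 h. For each preparation and replicate, take the variant mean minus the wild-type mean.

Reserve your proposed annotation for variants with extra foci in nuclei. Enter those with normal nuclei and high 2 h counts as showing accelerated mitotic deprotection. Variants raised only at 24 h still need prolonged arrest, and may simply allow the response seen in undepleted cells.

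Early onset has been inferred from fixed fibroblasts and may not carry over to epithelium. Examine G2 cells and briefer arrests before ruling out damage just before mitosis.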